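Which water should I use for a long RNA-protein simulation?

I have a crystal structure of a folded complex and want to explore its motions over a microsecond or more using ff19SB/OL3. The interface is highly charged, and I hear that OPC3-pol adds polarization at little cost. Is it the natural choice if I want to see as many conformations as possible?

Stay with fixed-charge water for production. Combined with your force fields, OPC3-pol (O3P) can make the protein lose its organization in a few hundred nanoseconds. Before counting extra conformations, look for unraveled ends, disordered loops and displaced metals.

Even OPC needs watching. A complex that survives 500 ns may later lose its interface or an intricate RNA fold. Run OPC alongside ff14SB/OL3 in SPC/E, and plot protein-RNA contacts and RNA tertiary contacts against time in every replica. Few systems have been examined, so this comparison is how you learn whether yours is affected.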